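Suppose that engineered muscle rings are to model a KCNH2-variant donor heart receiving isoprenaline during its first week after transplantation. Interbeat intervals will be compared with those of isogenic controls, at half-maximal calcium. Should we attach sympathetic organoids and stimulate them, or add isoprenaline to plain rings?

Genetic background is the usual worry, but isogenic controls deal with it. More interesting is that plain rings lack a neighbouring cell type, and a trait that depends on a neighbour's signal disappears in isolation. An extract that amplifies a skin hormone can likewise seem inert on pigment cells grown without that hormone.

KCNH2 variants can indeed make sympathetic neurons overactive. Their activation causes propranolol-resistant irregularity, although isoprenaline makes the same tissue more regular. Modelling an innervated heart therefore takes variant organoids, 30 µM nicotine under 100 nM atropine, and analysis of the first 30 seconds.

However, an omission misleads only if the real system has the missing input. Transplantation severs the sympathetic nerves, and they do not regrow within a week. Choose plain rings, add 1 µM isoprenaline, and compare interval variability with baseline.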